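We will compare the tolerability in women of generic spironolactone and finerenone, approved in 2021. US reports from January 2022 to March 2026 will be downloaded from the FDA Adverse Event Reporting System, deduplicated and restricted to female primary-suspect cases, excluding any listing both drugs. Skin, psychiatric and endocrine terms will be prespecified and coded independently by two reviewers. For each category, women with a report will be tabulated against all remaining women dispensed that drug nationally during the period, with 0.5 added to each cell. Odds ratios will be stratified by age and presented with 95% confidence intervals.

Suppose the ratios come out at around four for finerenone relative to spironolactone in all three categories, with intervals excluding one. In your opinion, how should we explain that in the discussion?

The first question is what these odds ratios measure. The numerator counts women whose event was reported to the FDA, while the denominator counts women dispensed the drug. Women who had an unreported event are therefore classed as unaffected. Each ratio is approximately the true risk ratio multiplied by the ratio of reporting probabilities, and reflects tolerability only if events are equally likely to be reported for both drugs.

That is implausible here. Finerenone is a new branded product, whose manufacturer learns of events through representatives and patient support contacts and must pass them on. Spironolactone is a decades-old generic whose familiar effects are seldom reported. As a rough illustration, reporting of 2% of events for one drug and 0.5% for the other would produce the whole result with identical risks. A difference that large is entirely credible. Similar ratios in three unrelated categories also suggest a common reporting multiplier. The endocrine result is especially telling, since spironolactone acts on androgen and progesterone receptors, which finerenone largely spares.

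The populations also differ. Finerenone users mostly have diabetes and kidney disease, whereas many women take spironolactone for acne or hirsutism. This could contribute appreciably, and age stratification only partly addresses it. Deduplication, independent coding and narrow intervals correct neither bias.

The discussion should say that reports per woman dispensed were about four times as frequent for finerenone, most likely because of differential reporting, and that relative tolerability cannot be inferred. A useful check is to repeat the calculation for all reports and for negative-control events, where a similar excess is expected. Reporting odds ratios using each drug's other reports as the denominator would cancel a uniform multiplier, although they remain only signals. Comparing actual risk requires trial data or a new-user cohort matched on indication.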